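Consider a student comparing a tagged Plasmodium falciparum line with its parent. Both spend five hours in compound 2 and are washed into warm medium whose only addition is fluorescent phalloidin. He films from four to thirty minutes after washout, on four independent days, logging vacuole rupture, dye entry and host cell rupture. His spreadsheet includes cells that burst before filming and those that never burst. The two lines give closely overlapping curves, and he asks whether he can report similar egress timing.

When should overlapping curves worry you? They should when E64 has been added to keep porated cells from bursting. That inhibitor can also slow vacuole rupture and poration, to around double their usual time, and it may conceal a difference between lines. Experience varies among laboratories, so anyone using it should check with parallel dishes with and without the drug.

Now look at what went into this student's medium. He added only phalloidin. Once compound 2 was washed away, egress ran without an added inhibitor, and his curves can be read in the ordinary way.

He should plot cumulative rupture against time from washout, keeping the earliest cells as events at or before four minutes and stating the fraction that never ruptured. Where dye entry was too brief to catch, host rupture supplies its upper bound. He then calculates the difference between the lines' medians for each day and gives a confidence interval across days. If that interval excludes any shift large enough to matter, he can report similar timing.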